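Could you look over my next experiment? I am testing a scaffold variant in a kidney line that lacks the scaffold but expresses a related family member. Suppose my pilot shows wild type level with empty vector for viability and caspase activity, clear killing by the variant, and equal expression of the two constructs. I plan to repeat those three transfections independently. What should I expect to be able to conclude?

If the repeats agree, expect support for a toxic gain of function at this expression level. A related protein can obscure the comparison when it makes overexpressed wild type lethal too, as JIP4 does for JIP3 in HeLa cells. That is when knocking down the paralog is worth trying. Your wild type behaves like vector, so there is no control toxicity to hide the variant's effect. Go ahead with the same three groups, normalize to vector, and confirm matched expression by blot in every repeat.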